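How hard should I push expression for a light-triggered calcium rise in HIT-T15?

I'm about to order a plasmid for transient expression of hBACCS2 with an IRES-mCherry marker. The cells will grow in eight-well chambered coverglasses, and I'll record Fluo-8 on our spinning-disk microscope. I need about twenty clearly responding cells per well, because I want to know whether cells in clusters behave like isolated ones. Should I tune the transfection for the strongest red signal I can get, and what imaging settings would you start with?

**Best answer:** Order hBACCS2-IRES-ORAI1-IRES-mCherry, and tune the transfection by the Ca²⁺ response you measure.

hBACCS2 is a STIM1-based switch, so it admits Ca²⁺ by opening Orai channels. When HIT-T15 cells have only their own Orai, the redder cells give smaller responses. Pushing for maximum mCherry would fill your wells with weak responders. Activation depends on the ratio of STIM1 to Orai, and strongly expressing cells of this line run short of usable channel. Why that produces a drop instead of a plateau is unsettled, but supplying ORAI1 helps either way. With the human channel on the same transcript as the human actuator, many cells respond across the expression range.

The plasmid is the decision that matters most. The rest goes like this:

1. Transfect, and allow 24–36 h for expression.
2. Load 2.5 μM Fluo-8/AM in the dark.
3. Put the cells in room-temperature Ringer's solution containing 2 mM CaCl₂.
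4. Acquire at 488 nm and 0.2 Hz. That light both switches on the actuator and excites the dye.
5. For each transfected cell, calculate ΔF/F as the fluorescence at 100 s minus the starting fluorescence, divided by the starting fluorescence. Note its mCherry intensity too.
6. Exclude cells with high resting Ca²⁺ or responses beyond the dye's range, and record how many you remove. Leave nonresponders in, even though you are hoping for twenty responders.

If someone tells you that the actuator alone is fine in HEK293T, they are right about that line. Nearly all those cells respond, and extra ORAI1 adds nothing, so their success tells you nothing about yours.

Use the three-part construct in all eight wells, pick the expression range with the best measured ΔF/F, and compare clustered and isolated cells within that same range.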